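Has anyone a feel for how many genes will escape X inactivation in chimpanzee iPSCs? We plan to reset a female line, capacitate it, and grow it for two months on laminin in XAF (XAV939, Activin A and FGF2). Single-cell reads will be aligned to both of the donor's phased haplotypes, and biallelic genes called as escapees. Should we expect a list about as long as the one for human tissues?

Best answer: Reference mapping bias is what people usually bring up, and aligning to both haplotypes largely deals with it.

Think instead about the two months between switching something off and asking what stayed on. Retaining a component of the switching treatment doesn't guarantee that the switch holds. Wherever it slips, an endpoint measurement confuses things that were never off with things that came back.

In your experiment, the retained component is the Wnt inhibitor, and any reactivated genes would be called escapees. The list would be too long, suggesting a species difference that isn't there. My reason for suspicion is that capacitated female human cells lose XIST in XAF by roughly 50 days, but keep it in E8. The cause is unknown and the evidence comes from a single line, so chimpanzee cells need their own check.

Freeze cells and take an allelic baseline straight after capacitation. Plan on E8 for expansion, provided your line stays undifferentiated in it, and keep part of the same batch in XAF. Combine XIST RNA-FISH with H3K27me3 staining at the start, near day 20 and at harvest. Loss of both marks is your sign of erosion. Biallelic XACT alone won't do, since human cells can show it with a freshly inactivated X.

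If erosion is lengthening the list, the extra genes should appear as the two marks disappear. Call escapees from the earliest harvest in which silencing is established and most nuclei have both.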